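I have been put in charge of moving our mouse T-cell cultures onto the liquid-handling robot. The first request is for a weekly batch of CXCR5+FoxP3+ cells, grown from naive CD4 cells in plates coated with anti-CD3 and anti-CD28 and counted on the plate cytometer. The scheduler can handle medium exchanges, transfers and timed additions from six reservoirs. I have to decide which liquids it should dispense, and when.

The program needs only one dispensing session. At seeding, the robot will deliver cells with TGF-β, anti-IFN-γ and anti-IL-4, then leave the plate for 3.5 days. TGF-β induces both markers, and secreted IL-2 maintains FoxP3 while permitting CXCR5, so I will schedule no medium exchanges or IL-2 feeds. A later addition of IL-6, IL-21 or anti-IL-2 would be easy to automate, but would undermine FoxP3 in culture-induced cells. I am hoping for around 40% double-positives, which I will verify against a hand-seeded plate because that figure reflects one laboratory's cultures.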